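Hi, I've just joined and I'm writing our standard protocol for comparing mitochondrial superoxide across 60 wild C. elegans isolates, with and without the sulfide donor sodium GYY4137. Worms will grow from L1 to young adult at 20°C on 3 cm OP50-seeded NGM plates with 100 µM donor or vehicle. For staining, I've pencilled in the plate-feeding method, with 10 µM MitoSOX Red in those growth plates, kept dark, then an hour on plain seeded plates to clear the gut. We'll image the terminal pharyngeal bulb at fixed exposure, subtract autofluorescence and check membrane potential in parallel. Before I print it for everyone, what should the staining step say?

Feeding the dye in the growth plates would save us a lot of handling across 60 isolates, but it assumes that donor and vehicle worms encounter the same probe. As drafted, MitoSOX spends two to three days beside GYY4137, oxygen and live bacteria before we image anything.

MitoSOX is easily oxidised, and the donor is present in tenfold excess. Sulfide oxidation can generate radicals and reactive sulfur species, while sulfide can also consume oxidants or alter OP50 metabolism. Either could change how much intact or already fluorescent dye the worms eat. Slow release keeps free sulfide low, which argues against a large effect, but the exposure is long and affects only one arm. Oxidised dye can still accumulate in mitochondria, so the images could look entirely convincing.

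Our existing controls would not catch that. The clearing hour removes gut contents but leaves absorbed dye, autofluorescence subtraction handles only the worm's own signal, and membrane potential says nothing about chemistry in the agar. Feeding differences between isolates matter less, since each has its own vehicle comparison.

Separating dye from donor costs one transfer and risks some fading of the treatment effect. After exposure throughout development, a few hours away seems the smaller problem, and it also spares the larvae prolonged exposure to a mitochondrial cation.

We should print: “Grow worms on donor or vehicle without dye. Rinse young adults in M9 and stain for two hours at 20°C in darkness on seeded, donor-free plates freshly supplemented with 10 µM MitoSOX Red. Clear for one hour on plain seeded plates, then image.” Donor interference with the dye is an unproven risk, but I am fairly confident that separation is worthwhile.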